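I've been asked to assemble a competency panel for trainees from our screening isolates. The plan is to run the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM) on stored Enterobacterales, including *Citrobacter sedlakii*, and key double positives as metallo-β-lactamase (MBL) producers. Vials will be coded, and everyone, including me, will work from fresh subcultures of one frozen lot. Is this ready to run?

Plasmid loss over repeated passage needn't trouble me, since we all start from the same lot.

What bothers me is that the key infers enzyme type from a heavy suspension of live organisms. Sheer numbers can compensate for a sluggish enzyme, and an additive may stop a reaction just by making the organisms sick.

If my isolates consume meropenem through numbers and then falter in EDTA, I'll key a false MBL. The trainees will probably reproduce it, and our agreement will look like validation.

*C. sedlakii* can give this double positive with only its chromosomal class A enzyme, SED-1. The evidence is slight, and EDTA toxicity is inferred, but my key needs independent support.

I'll add carbapenem and ceftazidime-avibactam MICs, carbapenemase PCR, and an mCIM comparing imipenem with imipenem-relebactam, using established serine and MBL controls. If relebactam brings the zone back, that points to a serine enzyme. I can't relabel anything merely for being susceptible and PCR negative, as some true MBL producers are too. Each double positive stays off the panel until inhibitor tests or sequencing resolve it.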